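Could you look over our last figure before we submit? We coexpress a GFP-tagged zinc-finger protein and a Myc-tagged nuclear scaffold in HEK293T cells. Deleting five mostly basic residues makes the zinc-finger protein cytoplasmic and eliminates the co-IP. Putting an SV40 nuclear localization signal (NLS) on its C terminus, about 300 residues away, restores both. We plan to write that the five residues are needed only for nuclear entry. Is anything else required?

This pattern can arise because the added NLS simply restores import, or possibly because it also replaces your basic motif in binding. Proteins fold and flex, so 300 residues of separation cannot settle which. For now, call the binding role unresolved.

Align your motif to the four-residue classical monopartite core, where importin needs basic positions one, two and four. Other signal types need their tolerant positions mapped first. Without adding an NLS, change only position three, once to alanine and once more mildly, ideally to the residue in a poorly binding nuclear paralog. Verify nuclear localization, then repeat the co-IP alongside wild type and the deletion.

A nuclear mutant that loses the scaffold implicates the motif beyond import, despite your rescue. Continued association leaves the basic residues untested.

For support, convert each candidate NLS in the paralog into your motif and confirm unchanged localization. A gain helps, whereas failure may just reflect poor access.

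Evidence on how often rescue misleads is lacking, mimicry remains untested, and these co-IPs cannot prove direct contact or physiological importance.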